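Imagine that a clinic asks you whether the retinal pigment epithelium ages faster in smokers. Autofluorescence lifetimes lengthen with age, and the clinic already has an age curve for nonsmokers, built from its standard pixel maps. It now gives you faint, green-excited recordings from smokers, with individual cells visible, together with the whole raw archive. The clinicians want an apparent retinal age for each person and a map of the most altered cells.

Your age estimate will be only as good as the match between your analysis and the one behind that curve. With so little light, it makes sense to pool each cell's photons and fit once. You might expect the same lifetime with less noise. In dim retinal recordings, however, you should expect a longer one than pixel-kernel fits give. Read that off the old curve, and your software has aged the patient.

So rebuild the curve, treating everyone alike. First, outline cells in the clearest channel, with smoothing confined to that outlining step. Second, register the dimmer channels by their vessels and fluorescence patterns and apply the same outlines. Third, total the raw histograms in each whole cell, omitting a one-pixel rim. Fourth, wherever you have at least 300 photons, fit two exponentials by maximum likelihood. The mean lifetime is a₁τ₁ + a₂τ₂, with the amplitudes adding to one. Average it for each person, and remember that people determine your sample size.

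Why would pooling lengthen it? Perhaps a small kernel catches too few late photons to reveal the slow decay. That remains a hypothesis, and laboratories have had mixed results. Run both analyses on identical recordings and report the paired differences. Since counts and estimator can both matter, thin the cell histograms at random to kernel levels and see whether lifetimes fall, then see whether Bayesian fitting changes the gap.

Now for the cell map. Individual amplitudes and decay times repeat poorly even after pooling, so use phasors. From each histogram h(t), calculate g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times the repetition frequency. An unusual cell should remain unusual in both scan directions and at another visit. Its coordinates should also withstand a one-pixel mask shift, whereas turning the mask 90° should ruin agreement.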